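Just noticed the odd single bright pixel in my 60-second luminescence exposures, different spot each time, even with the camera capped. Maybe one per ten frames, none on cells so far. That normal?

Yes, that's normal. They're almost certainly cosmic rays or background radiation hitting the sensor, which explains why they appear with the cap on and move around (hot pixels stay put). One per ten 60-second frames is no cause for concern, and you may occasionally see a short streak too.

Carry on imaging and keep the raw files. If one lands on a cell or your background region, mask those pixels or drop that measurement, using the same rule throughout. For display, Fiji's Remove Outliers, set to bright with a radius of 1 to 2 pixels, cleans them up nicely.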